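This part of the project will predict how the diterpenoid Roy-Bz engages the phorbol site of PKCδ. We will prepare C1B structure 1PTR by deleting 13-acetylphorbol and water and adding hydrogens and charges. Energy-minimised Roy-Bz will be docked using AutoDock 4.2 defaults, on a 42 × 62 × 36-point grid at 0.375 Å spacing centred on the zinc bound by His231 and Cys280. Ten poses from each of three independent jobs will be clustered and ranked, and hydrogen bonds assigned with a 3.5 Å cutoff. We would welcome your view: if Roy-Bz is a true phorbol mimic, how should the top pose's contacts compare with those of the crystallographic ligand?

Let's sketch the domain first. Phorbol binds at one tip, between the loops around residues 239–242 and 250–254. His231 and Cys280 are the domain's first and last residues, so their zinc sits at the opposite end, roughly 20 Å away.

Now we draw the box. It measures about 16 × 23 × 13.5 Å, reaching only 8, 12 and 7 Å from that zinc along its axes, and under 16 Å even at a corner. AutoDock heavily penalises atoms outside the grid, so a bulky diterpenoid cannot settle into the phorbol groove. We might also worry about default scoring or limited sampling, but those only rearrange poses within the box. All three jobs could agree on the same wrong site.

As planned, then, the top pose will lie on the surface near the terminal zinc and will not reproduce the crystallographic contacts, even if Roy-Bz is a perfect mimic. We should recentre on the deleted ligand's coordinates, allow roughly 22 Å per side, and check that 13-acetylphorbol redocks within about 2 Å RMSD. Only then should we expect a mimic to share its backbone hydrogen bonds to Thr242, Leu251 and Gly253, with hydrophobic groups capping the groove.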